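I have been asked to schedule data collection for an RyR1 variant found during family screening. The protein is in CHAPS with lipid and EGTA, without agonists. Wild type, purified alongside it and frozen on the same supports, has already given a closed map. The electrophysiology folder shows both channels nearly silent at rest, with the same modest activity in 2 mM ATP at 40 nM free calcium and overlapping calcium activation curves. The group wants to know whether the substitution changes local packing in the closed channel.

My starting expectation is a closed variant. Is there a reason to doubt that? There would be if the channel were sensitized. CHAPS with lipid seems to push RyR1 toward opening, and a mutation that weakens the closed state can then produce an open majority even though resting recordings are silent and wild type stays shut on the grid.

That weakness would show up as extra activity under mild stimulation. Here the ATP recordings match wild type, and so do the calcium curves. There is no sensitization for the preparation to act on, and I already know that these conditions leave a normally responsive channel closed. I will plan an ordinary closed-state collection.

First, I will keep the detergent, buffer, support and processing the same as for wild type, so that the maps are comparable.

Second, I will screen the grids and run the routine pilot to learn how many usable particles each micrograph gives and what share enter the closed class.

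Third, I will calculate the micrographs as N/(p × f), where N is the number of particles required, p is usable particles per micrograph and f is the closed fraction. If I want 120,000 particles, get 30 per micrograph and find f near one, I need about 4,000 micrographs. I will add the usual margin in case the variant resolves less well.

Fourth, I will confirm the state from the inner helices and gate radius, since the cytosolic shell alone does not establish it.

Finally, I will align the two closed maps and inspect the density around the substitution at comparable resolution. I will report any packing change as a structural observation, without turning particle counts into open probabilities.

Only one state is wanted, and I expect it to dominate, so I need neither a modulator nor extra days to find a rare class. I will book the standard session.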